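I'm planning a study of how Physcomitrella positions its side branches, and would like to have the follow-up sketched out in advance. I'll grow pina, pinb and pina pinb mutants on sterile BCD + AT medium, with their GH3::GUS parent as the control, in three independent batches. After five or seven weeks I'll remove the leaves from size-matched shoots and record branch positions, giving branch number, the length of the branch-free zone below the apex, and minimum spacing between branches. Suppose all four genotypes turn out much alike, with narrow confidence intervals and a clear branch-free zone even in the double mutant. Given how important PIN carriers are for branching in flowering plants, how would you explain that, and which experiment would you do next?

Consider an epidermal cell in a leaf axil. For weeks it receives auxin from the apex and its neighbours, along with branch-promoting cytokinin, and either stays quiet or becomes a branch initial. Stripping the leaves wounds the shoot, but a new branch takes days to form, so prompt scoring records decisions made in the intact plant.

Could that cell still receive auxin through another PIN? PINC remains, so some redundancy is possible. However, it would have to replace two major shoot carriers almost perfectly to give such tight agreement. A simpler explanation is that the cell gets its auxin by another route. Moss shoots evolved independently of flowering plant shoots and lack their strong, rootward bulk auxin stream. Over these short distances, movement in both directions through plasmodesmata could plausibly maintain an inhibitory zone.

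I would conclude that PINA and PINB are largely dispensable for branch positioning under these conditions, while apical auxin probably still suppresses branching, most likely travelling through callose-regulated plasmodesmata.

Next I would grow the parent and double mutant with a dose series of the callose synthesis inhibitor 2-deoxy-D-glucose, checking callose with aniline blue and auxin response with GH3::GUS. More open channels should spread apical auxin further, giving fewer branches and a longer branch-free zone in both genotypes. Because the inhibitor also affects metabolism, compare size-matched shoots and confirm with an inducible callose-degrading enzyme. A parallel NPA treatment would test for remaining carrier-mediated transport.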